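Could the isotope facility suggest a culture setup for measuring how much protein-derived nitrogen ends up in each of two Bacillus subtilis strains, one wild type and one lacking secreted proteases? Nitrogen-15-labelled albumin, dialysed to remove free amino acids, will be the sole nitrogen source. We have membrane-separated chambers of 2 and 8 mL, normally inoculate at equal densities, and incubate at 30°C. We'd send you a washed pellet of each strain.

Free labelled amino acids are what most people worry about in such work, and your dialysis takes care of them. Our concern is that both samples must be built from food that only one strain can make available. If consumers greatly outnumber providers, there may be hardly any new biomass, probably because the providers carry the enzyme's cost while being deprived of its return.

Placing your mutant in the 8 mL chamber would make it four fifths of all cells. We could receive two tiny, barely labelled pellets, wrongly suggesting that the strains cannot share nitrogen from albumin.

With 80% non-producers, Bacillus on protein can show no measurable growth on either side of a membrane. Please put wild type in the 8 mL chamber and mutant in the 2 mL chamber, which brings the figure to 20%, and report that fraction with your results.

Before spending labelled material, run an unlabelled pilot. The picture across laboratories is inconsistent, with mixtures in some organisms finishing late or yielding more than producers alone. Keep the recommended placement, and set densities for 10%, 20% and 50% mutant at two albumin concentrations. Include wild type facing sterile medium, plus glutamate pairings to confirm that both inocula can grow. Allow nine days on albumin at first, continue until each curve flattens, and send us the pellet weights so that we can pick a condition with enough of both strains.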